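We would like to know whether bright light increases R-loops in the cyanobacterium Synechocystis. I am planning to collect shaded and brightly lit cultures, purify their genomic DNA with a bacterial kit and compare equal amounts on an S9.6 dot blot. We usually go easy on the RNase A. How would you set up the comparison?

Guard against leftover double-stranded RNA, which S9.6 also binds. In E. coli DNA prepared with reduced RNase A, it can give strong signals that differ between strains. I cannot say whether Synechocystis does likewise, so do not equate a darker spot with more hybrids.

Digest two equal portions of every sample with RNase III, including RNase H in one. Repurify them and blot equal amounts side by side. Ignore signal that survives both enzymes, and judge the effect of light solely by how much signal the added RNase H removes.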